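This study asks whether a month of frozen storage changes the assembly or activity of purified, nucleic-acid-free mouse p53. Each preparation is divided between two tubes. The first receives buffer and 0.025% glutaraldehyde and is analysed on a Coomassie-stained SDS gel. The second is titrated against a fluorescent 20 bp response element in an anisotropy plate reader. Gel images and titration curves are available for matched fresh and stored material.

We first considered whether any gel band could contain probe. This arises when p53 is fixed in the presence of a short duplex, which can then accompany the tetramer and larger species through cold SDS-PAGE even though glutaraldehyde reacts poorly with duplex DNA. Such gels should be scanned for the DNA label before staining. In this design, the duplex enters only the anisotropy samples. The fixed tube contains no DNA, so we will read its ladder conventionally as protein oligomers.

Bands will be assigned approximate sizes from the markers. After background subtraction, we will divide the stain in each band by the total for its lane. The main assembly outcome will be the paired difference in tetramer fraction between stored and fresh material, reported with a confidence interval. Because this fraction also depends on crosslinking efficiency, comparisons will use equal protein concentrations and fixation times.

Activity will be assessed by fitting the anisotropy curves, allowing for probe depletion where necessary. We will report the change in apparent dissociation constant separately from the gel outcome.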